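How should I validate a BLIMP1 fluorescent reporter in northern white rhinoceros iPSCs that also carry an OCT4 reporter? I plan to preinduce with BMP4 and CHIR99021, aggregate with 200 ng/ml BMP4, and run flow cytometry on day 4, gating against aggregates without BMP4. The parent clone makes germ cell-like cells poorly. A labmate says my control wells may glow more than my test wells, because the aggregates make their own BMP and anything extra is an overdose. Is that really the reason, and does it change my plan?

That explanation is only a possibility. The aggregates may make their own BMP, or preinduction may supply all that is needed, and neither has been shown. The effect itself is real in one northern white rhinoceros iPSC line: after this preinduction, the percentage of primordial germ cell-like cells (PGCLCs) falls as aggregate BMP4 rises, and omitting it gives efficient induction.

So your plan does need to change. BMP4-free aggregates may contain your best PGCLCs. A gate drawn to exclude them would discard real positives and could make a working reporter look broken.

1. Set the BLIMP1 gate on undifferentiated cells and the OCT4 gate on cells with no reporter.
2. Preinduce one batch on fibronectin for 24 hours with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632. Use Advanced RPMI 1640 with 10% knockout serum replacement, 1× nonessential amino acids and 1× GlutaMAX.
3. Seed 6,000 cells per low-attachment U-bottom well in that base, with 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml LIF, 10 µM Y-27632, 2.5 µM endo-IWR1, 10 µM forskolin and 10 µM bpV(HOpic).
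4. Give the wells zero, intermediate or 200 ng/ml BMP4, treating all three as test conditions. Zero means simply leaving it out. Don't substitute a BMP inhibitor, since the cells may still need BMP signalling.
5. On day 4, record the double-positive percentage and the yield, which is the positive fraction times live cells per aggregate.
6. Sort the double-positive cells and stain for SOX17, TFAP2C and OCT4 to confirm that the reporter marks PGCLCs.

If all doses are poor, revisit preinduction and WNT inhibition. If added BMP4 wins, keep that dose. If zero wins and the staining agrees, repeat the run and use BMP4-free aggregates as the positive sample for your validation.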